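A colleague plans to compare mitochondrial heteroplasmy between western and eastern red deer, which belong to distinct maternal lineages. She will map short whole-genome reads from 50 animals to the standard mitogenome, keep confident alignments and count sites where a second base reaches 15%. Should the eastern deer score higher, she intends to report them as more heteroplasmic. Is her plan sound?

Using one reference is customary, but it risks manufacturing her result. In donkey coding regions, identical reads yield far more mixed sites against the other clade's reference than against their own. Whether deer behave likewise is unsettled, so she should map a few animals per lineage to both a western and an eastern mitogenome, with identical settings. Nearly unchanged counts would let her keep the standard reference. If the bias is present, each lineage will score lower on its own, and she should assign all 50 deer to lineages and remap accordingly before comparing them.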